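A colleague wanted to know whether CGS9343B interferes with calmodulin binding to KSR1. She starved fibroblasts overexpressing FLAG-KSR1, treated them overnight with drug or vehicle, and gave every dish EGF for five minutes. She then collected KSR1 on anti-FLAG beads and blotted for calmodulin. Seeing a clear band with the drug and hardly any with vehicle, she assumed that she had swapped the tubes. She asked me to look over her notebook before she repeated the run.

The labels may well be correct. In fibroblasts overexpressing KSR1, EGF can release calmodulin within about a minute. CGS9343B blocks that release without altering resting binding, so an antagonist can leave the stronger band. The difference can last through hours on beads, even without adding drug to the buffer. Because every dish received EGF, repeating her design would not distinguish blocked release from increased resting binding. I recommend these steps instead.

1. Lyse and wash resting samples in either 1 mM calcium or 1 mM EGTA. Chelation should abolish binding and would conceal a drug effect, so continue in calcium.
2. Find out what EGF does alone. Harvest at 0, 1, 5 and 10 minutes after adding 100 ng/ml, and pick a time when the change is complete.
3. Pretreat with vehicle or 40 μM drug for 16 hours, and harvest each with and without EGF. This is the essential repair. Perform at least three independent experiments.
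4. Divide calmodulin by precipitated KSR1 to obtain R, with resting vehicle scaled to 1. Calculate R(stimulated) − R(resting) for each treatment. Full release gives about −1, whereas a full block gives about 0.
5. Check that pretreatment spares viability, protein levels and resting MEK and ERK binding. Verify EGF receptor activation, since cells that never register EGF would also keep the complex.
6. Measure KSR1 and active ERK in membrane and cytoplasmic fractions. Retained calmodulin can accompany a loss of membrane signaling while the cytoplasmic response persists.

Even a clean result would not show that the drug directly stabilizes the complex. The evidence for this behavior is limited to one antagonist in one overexpressing line, so she should try an unrelated antagonist and endogenous KSR1 before making a broader claim.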